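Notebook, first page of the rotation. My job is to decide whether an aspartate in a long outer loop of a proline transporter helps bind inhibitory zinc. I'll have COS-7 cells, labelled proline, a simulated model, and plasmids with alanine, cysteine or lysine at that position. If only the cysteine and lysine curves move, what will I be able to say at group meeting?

I'd be tempted to say that it binds zinc and water fills in for it in the alanine mutant. But the human dopamine transporter gives that pattern in cell uptake assays, with severalfold weaker potency, at a loop position that probably isn't a ligand. For my protein, then, I'll assume modest shifts prove no contact. Neither does a loop staying put in a simulation.

I still need sound curves. Surface expression and basal uptake come first, then 0–10 mM zinc chloride with 5 minutes' preincubation, beside wild type and a known-ligand mutant if we have one. I'll subtract nonspecific counts, scale to zero zinc and fit one or two components, reading high-affinity potency separately from depth of inhibition.

Labs get differing results here, so I also need the aspartate-to-zinc distance from any zinc-bound experimental structure. A ligand should sit at roughly 2–2.5 Å, and a far longer gap points me to closer residues.

On those curves alone, I'll present the aspartate as unassigned and propose trying alanine at the remaining candidates, pursuing whichever weaken high-affinity inhibition.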